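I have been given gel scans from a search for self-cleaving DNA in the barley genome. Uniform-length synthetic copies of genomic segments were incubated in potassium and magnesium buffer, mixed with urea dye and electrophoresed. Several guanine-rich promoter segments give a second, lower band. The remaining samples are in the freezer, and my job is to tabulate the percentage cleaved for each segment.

I cannot call those bands fragments yet. Carried-over salt can keep intact guanine-rich DNA folded in urea, making it run fast. I will add twofold EDTA over magnesium, ethanol-precipitate, wash with 70% ethanol and dissolve in 7 M urea with EDTA and no added salt. After five minutes at 90 °C, I must load immediately, because cooling permits refolding. I will treat eluted lower bands likewise, beside markers. Anything returning to full length was uncut, and I will score cleavage only where I can find both fragments.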